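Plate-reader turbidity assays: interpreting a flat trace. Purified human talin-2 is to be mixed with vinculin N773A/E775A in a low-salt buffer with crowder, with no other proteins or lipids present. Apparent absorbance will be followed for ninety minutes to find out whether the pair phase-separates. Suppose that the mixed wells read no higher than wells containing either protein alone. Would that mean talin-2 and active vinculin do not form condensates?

Turbidity rises when droplets scatter light, so a flat trace can arise whenever the chosen vinculin fails to make droplets, even though another form would. Vinculin has two head–tail contacts. In crowded, low-salt solution, talin-2 condenses with full-length vinculin disrupted at both, but not with vinculin disrupted at one. N773A/E775A targets only one and will probably fall short. A flat trace with it therefore cannot rule out condensation by the pair. Substituting wild type or the D1 fragment will not help, since neither produces droplets here.

Repeat the plate with full-length vinculin carrying N773A, E775A, K944Q, R945Q and K1061Q beside the original mutant. Match the salt in all wells, including any carried in from protein stocks, and use two or three protein concentrations. Include wild type and the five-mutation protein plus A50I, which blocks talin binding, as negative controls.

Examine cloudy wells under a microscope, because aggregates also scatter light. Droplets in the controls suggest nonspecific condensation or already-open talin. If the controls are clear and the five-mutation wells contain droplets, report that the pair condenses and adopt that construct.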